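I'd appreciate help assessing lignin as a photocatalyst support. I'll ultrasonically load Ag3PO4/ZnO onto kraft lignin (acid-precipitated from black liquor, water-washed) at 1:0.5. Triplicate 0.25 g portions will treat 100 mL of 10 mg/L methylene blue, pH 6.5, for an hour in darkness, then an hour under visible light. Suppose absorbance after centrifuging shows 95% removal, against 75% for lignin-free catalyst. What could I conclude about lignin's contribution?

Each flask contains 1 mg of dye, so the improvement amounts to 0.2 mg. If the ratio is catalyst to lignin by mass, each portion contains about 83 mg of lignin, which would need to take up only about 2.4 mg/g to supply that difference. Even holding all the dye would require only 12 mg/g. Such uptake is plausible for an aromatic polymer with acidic groups binding a cationic dye at pH 6.5.

Could residues from the black liquor be responsible instead? Acid precipitation drives off most sulfide as hydrogen sulfide, and washing removes most soluble salts. The remaining sodium and sulfate neither bleach methylene blue nor absorb visible light, while covalently bound sulfur is simply part of kraft lignin. Traces are unlikely to explain a 20-point gain when so much adsorbent is present.

Your final absorbance combines adsorption and degradation, so take a reading after the dark hour and keep a parallel portion dark for both hours to apportion them. Faster degradation would need that comparison, ideally with extraction of the dye remaining on the solid.

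Provided the replicates agree, you can conclude that incorporating lignin raises overall dye removal from 75% to 95% under these conditions, despite using a third less semiconductor at equal total mass. Added adsorption is the most likely contribution.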